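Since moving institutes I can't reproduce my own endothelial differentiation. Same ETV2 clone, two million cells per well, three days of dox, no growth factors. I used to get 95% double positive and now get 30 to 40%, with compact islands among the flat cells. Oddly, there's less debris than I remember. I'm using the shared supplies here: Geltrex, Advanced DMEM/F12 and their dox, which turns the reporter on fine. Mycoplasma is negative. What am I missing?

The likeliest culprit is the Advanced DMEM/F12, assuming you used plain before. It contains insulin, which lowers purity in ETV2-only induction, plus transferrin and lipid-rich albumin. The richer medium may keep poorly induced iPSCs alive, which would explain both the compact islands and the missing debris. Rinse your nearly confluent wells and give dox in plain DMEM/F12, without insulin, ITS or standard B-27.

1. Compare plain and Advanced DMEM/F12 side by side, keeping everything else fixed. I'd expect the debris and purity to return together in plain medium, with fewer cells harvested than seeded.
2. Check the islands for reporter and OCT4. If many remain reporter-negative in plain medium, try fresh dox at your old dose, then an earlier passage in case of silencing. Seed as single cells, since clumps resist conversion.
3. If induction is uniform but purity stays low, compare Geltrex with your previous coating.

Meanwhile, CD144 beads can rescue a mixed batch.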